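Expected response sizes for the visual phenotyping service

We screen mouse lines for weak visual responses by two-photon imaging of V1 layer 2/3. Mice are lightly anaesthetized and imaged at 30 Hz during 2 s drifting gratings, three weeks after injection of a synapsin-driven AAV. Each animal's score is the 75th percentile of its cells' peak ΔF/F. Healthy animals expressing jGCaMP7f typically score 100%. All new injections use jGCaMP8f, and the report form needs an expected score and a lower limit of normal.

Most people would keep 100%, adjust it slightly, or raise it because jGCaMP8f responds more strongly to single spikes. All three choices would label healthy mice as impaired. In this protocol, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f. Its brief peaks fall between frames 33 ms apart, and its faster decay and more linear response probably reduce build-up during spike trains.

1. Match the analysis, because the ratio depends on it. Subtract 0.7 times the neuropil signal and calculate (F − F0)/F0, averaging F0 over the 0.7 s before the stimulus. Take each cell's peak during its preferred grating. Use five trials and consistent cell inclusion.
2. Multiply the old benchmark by the ratio of new to old indicator. **Enter about 40% as the provisional expected score.** Relative to jGCaMP7f, use 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.
3. Identify responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase, since an inherited ΔF/F floor would discard healthy cells. For decay measurements, also require a trial-averaged peak four standard deviations above baseline.
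4. Set the lower limit from per-animal scores of healthy jGCaMP8f controls. The ratios rest on limited evidence and give no information about variation between mice. Use these controls to set norms for the responsive fraction too, as it also depends on the indicator.
5. Check for missed peaks by imaging a narrower field at about 120 Hz, keeping every fourth frame and comparing amplitudes. Treat blank periods identically, because noise also inflates maxima. Faster scanning may not recover the whole difference.
6. Remeasure the ratio for other frame rates, stimuli, cell types, expression methods, awake animals or time-averaged scores, because it describes this protocol rather than the protein alone.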